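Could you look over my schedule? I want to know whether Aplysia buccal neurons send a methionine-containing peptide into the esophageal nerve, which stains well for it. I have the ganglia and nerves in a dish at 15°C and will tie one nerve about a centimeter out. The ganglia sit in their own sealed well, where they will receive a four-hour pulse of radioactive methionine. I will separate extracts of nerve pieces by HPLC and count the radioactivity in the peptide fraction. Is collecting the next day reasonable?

Your counts will arise when cell bodies incorporate labeled methionine into new peptide and ship it down their axons. Fast transport covers a few centimeters a day at this temperature, so next-day collection is reasonable, even allowing several hours for synthesis and packaging.

A longer wait matters when a tied nerve in a living animal is read by immunostaining. Antibodies see the peptide already filling the axons, and buildup may not show. One then waits three days for the disconnected side to fade. Your measurement detects only newly made peptide. The old stores contribute no counts, and nothing has to degenerate, so go ahead as planned.

1. Check the seal around the ganglion well, so that only cells inside it receive label.
2. Tie one nerve firmly before the pulse. Leave its partner untied to show how label is distributed without an obstruction.
3. Label for four hours under your usual radiation procedures. Sample the outer bath for leakage, then rinse the well and add medium containing unlabeled methionine.
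4. Hold the preparation at 15°C and collect it about 24 hours after the pulse began.
5. Cut both nerves into equal lengths of about 2 mm, keeping the pieces on either side of the knot separate. Extract each piece, and extract the ganglia to verify that the peptide was labeled.
6. Run each extract with unlabeled synthetic peptide as a marker, count the matching fraction, and subtract background. Confirm the peak under a second set of separation conditions.
7. Plot counts against distance for both nerves, and repeat in several preparations.

A peak just on the ganglion side of the knot, with little beyond it, shows that buccal neurons make the peptide and export it along this nerve. It does not exclude additional fibers from gut neurons, since those cells were never offered label.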